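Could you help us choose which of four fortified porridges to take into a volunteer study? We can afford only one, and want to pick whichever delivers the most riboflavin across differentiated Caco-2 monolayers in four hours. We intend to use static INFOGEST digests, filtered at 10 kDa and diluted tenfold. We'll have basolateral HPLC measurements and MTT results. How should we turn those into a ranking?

First make sure the ranking reflects transport across intact monolayers. Digests prepared your way lower transepithelial electrical resistance (TEER) within 2–4 hours, and MTT usually misses the damage. Your winner could simply be the porridge that causes the most leakage. I would start with 3 kDa filtration, which is more protective, and verify it locally because findings vary from lab to lab.

1. Carry a water digest through the whole procedure beside the porridges.
2. Clarify everything at 4,500 × g for 10 minutes at 4°C.
3. Pass the supernatants through 3 kDa membranes at 4,000 × g for 60 minutes at 4°C. Measure riboflavin before and after for every recipe. Recovery isn't established, and unequal losses could reorder your candidates.
4. Sterilize at 0.22 µm and dilute 1:10 in DMEM without serum or phenol red.
5. Record TEER before dosing, at two hours and at four, then run MTT. Include medium-only wells given the same washes, and correct your handling first if their TEER falls sharply.
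6. At both later times, calculate (sample TEER ÷ its starting TEER) ÷ (control TEER ÷ its starting TEER). Require at least 0.80 each time, plus viability of at least 80% of control. A final reading alone can hide a temporary leak.

Before the main run, put a portion of each digest through your 10 kDa filter too, and compare the cutoffs at 1:10 in replicate wells for four hours. If 10 kDa passes throughout, you can keep it. If only 3 kDa passes, adopt that. Where both fail, dilute further and repeat. Failure with digested water implicates the digestive fluids, whereas failure with just a porridge implicates that recipe.

Then run all four under one preparation that they all pass with enough riboflavin recovered, and choose your candidate from those transport values.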